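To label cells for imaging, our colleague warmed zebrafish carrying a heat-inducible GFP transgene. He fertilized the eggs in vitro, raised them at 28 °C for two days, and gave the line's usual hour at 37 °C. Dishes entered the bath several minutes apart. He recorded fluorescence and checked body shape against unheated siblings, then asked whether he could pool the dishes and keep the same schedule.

Most people would follow the established schedule and judge it by fluorescence, and that is right here. A few minutes matter greatly when heat is used to double the genome of a newly fertilized egg, because tolerance peaks briefly between pronuclear fusion and first prophase, and successful doubling does not guarantee health. These embryos were two days old, long past that transition. He should confirm equal heating durations, image at a consistent interval afterward, and pool dishes with comparable labeling and normal shape. There is no reason to test start times minute by minute.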